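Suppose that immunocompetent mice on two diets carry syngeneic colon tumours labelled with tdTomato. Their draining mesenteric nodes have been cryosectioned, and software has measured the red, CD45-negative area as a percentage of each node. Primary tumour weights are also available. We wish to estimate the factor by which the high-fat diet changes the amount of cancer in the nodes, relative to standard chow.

Begin with how reporter reaches a node. It arrives inside metastatic cells, giving area T, and as shed material, which macrophages ingest (M) and follicular dendritic cells retain (F). Per unit node area, the red signal is T + M + F.

Excluding CD45-positive cells removes M at best. Follicular dendritic cells are CD45-negative stroma, so the measured ratio between diets is (T₁ + F₁) / (T₂ + F₂).

Deposition requires no metastasis, so F can be large and similar in both groups. The ratio then approaches one, and a node with T = 0 still looks positive. Tumour-naive controls cannot estimate F, since they receive no reporter.

F must therefore be identified within each section. Stain at least three separated levels for CD21/35 and IgD, and remove reticular signal following CD21/35-bright follicular networks. Remove macrophage puncta using adjacent CD169 staining. While blinded, outline the remaining intact, nucleated, reporter-filled cells, then calculate:

Burden = 100 × summed confirmed tumour area / summed node area.

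Because T also depends on primary growth, compare size-matched tumours. The premise comes from one mammary model, so measure F separately to test it in colon tumours.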